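Can a stress be too strong to reveal what controls the response? In prostate cancer cells given an androgen receptor blocker, knocking down the receptor delays the formation of stress granules, which are clumps of RNA and protein. The delay shows under mild arsenite stress but vanishes at the customary dose, probably because severe stress overrides a supporting factor. Any response driven much harder than necessary can look intact with a contributor missing.

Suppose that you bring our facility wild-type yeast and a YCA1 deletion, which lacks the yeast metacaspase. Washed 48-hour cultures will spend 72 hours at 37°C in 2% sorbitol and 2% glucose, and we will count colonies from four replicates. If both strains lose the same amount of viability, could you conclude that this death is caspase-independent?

That conclusion would rest on one strength of insult. Once a response is maximal, surplus stimulus can keep it there despite a disabled pathway. Your glucose corresponds to the arsenite, and your deletion to the knockdown. Killing levels off near 10 mM, whereas 2% is 110 mM, so you could dismiss a gene that matters.

Doses that kill equally are not equally rescuable. Losing YCA1 can improve survival nearly a thousandfold at 10 mM while giving no detectable benefit at 110 mM, possibly because excess sugar bypasses individual death pathways. Since these figures come from one background, we ask you to titrate your wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM. Test both strains at the lowest dose giving full killing, alongside 110 mM, and compare protection between doses with confidence intervals. Until then, report only "no protection detected at 2% glucose."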